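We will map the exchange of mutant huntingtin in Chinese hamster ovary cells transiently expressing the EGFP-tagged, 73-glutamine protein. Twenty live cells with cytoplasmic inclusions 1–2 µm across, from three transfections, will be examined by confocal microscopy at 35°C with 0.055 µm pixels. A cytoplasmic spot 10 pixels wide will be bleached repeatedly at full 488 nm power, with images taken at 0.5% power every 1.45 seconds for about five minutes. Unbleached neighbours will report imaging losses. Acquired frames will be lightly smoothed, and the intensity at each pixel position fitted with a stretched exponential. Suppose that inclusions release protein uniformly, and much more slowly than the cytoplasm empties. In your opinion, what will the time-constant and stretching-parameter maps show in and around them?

Your fit assumes that each pixel samples the same part of the cell for five minutes, so the main question is whether the inclusions stay still. They are only about 18–36 pixels across, and their edges are blurred over roughly four or five pixels. A displacement of just 0.2 µm can therefore take an edge pixel from bright aggregate to dim cytoplasm. Small inclusions in warm, living cells are jostled and transported, and I would roughly expect several tenths of a micrometre to a micrometre or more over your recording, including movement through focus.

Because true release is slow, those intensity changes can easily exceed the ones you want. A pixel that the inclusion leaves shows a plateau and then a sharp fall, so its time constant reports when the inclusion departed. A pixel that it enters brightens, which a decaying exponential cannot describe. Light smoothing won't remove displacements this large, and unbleached neighbours only tell you about imaging losses.

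I would therefore expect uneven maps despite uniform release. Distant cytoplasm should show short, smoothly varying time constants, and any core that stays covered should show long ones. In and around each inclusion, expect rims, crescents or streaks along its path. Writing the decay as exp[−(t/τ)^β], vacated pixels will have misleadingly short τ and often β above one, while newly covered pixels will give very long τ, extreme β or failed fits. These patterns could be mistaken for a fast-exchanging shell or several binding populations. Track each inclusion and fit its background-corrected intensity in a region that moves with it, or register the frames on that inclusion before mapping. Use short z-stacks or reject inclusions that change focus, and bear in mind that very little loss in five minutes gives only a lower bound on τ.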